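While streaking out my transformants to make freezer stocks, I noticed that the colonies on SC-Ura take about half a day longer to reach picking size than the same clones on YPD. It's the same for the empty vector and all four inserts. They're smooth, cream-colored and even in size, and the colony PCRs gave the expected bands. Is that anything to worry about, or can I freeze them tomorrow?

Go ahead and freeze them tomorrow. Yeast normally grows more slowly on SC-Ura than on YPD, because synthetic medium is less rich and cells that lose the plasmid stop dividing. The same lag with empty vector, uniform colonies and correct PCR bands all point to healthy transformants.

Grow each clone overnight in liquid SC-Ura to maintain the plasmid, mix 700 µL of culture with 300 µL of sterile 50% glycerol, and store at -80 °C. Fresh cells scraped from the selective plate into 15% glycerol work just as well. Keep two independent clones per construct, and revive them on SC-Ura by scraping the frozen surface without thawing the vial.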